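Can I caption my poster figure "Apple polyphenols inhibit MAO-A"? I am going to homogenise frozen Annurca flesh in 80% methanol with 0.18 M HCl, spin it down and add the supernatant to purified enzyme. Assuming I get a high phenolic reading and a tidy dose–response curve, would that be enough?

That extraction pulls thaumatin-like protein into the supernatant along with polyphenols, and the protein-containing fraction inhibits MAO-A at low micromolar levels. Your curve could reflect both.

Run a Coomassie gel beside a known amount of protein, looking near 33 kDa. If there is a band, remove the protein, for example by gel filtration, and confirm it has gone. Then test that same batch with and without removal on one plate, using matched blanks and allowing for phenolic losses. Plot the surviving activity and caption it "Polyphenol-containing apple fractions inhibit MAO-A".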